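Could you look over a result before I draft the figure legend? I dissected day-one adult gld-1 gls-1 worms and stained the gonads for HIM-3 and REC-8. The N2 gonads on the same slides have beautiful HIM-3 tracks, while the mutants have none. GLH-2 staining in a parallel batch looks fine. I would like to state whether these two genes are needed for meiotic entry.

A legend reporting blocked entry would mistake a missing marker for a missing event. Without these two RNA regulators, germ cells enter meiosis yet show no detectable HIM-3. Your controls establish antibody activity and penetration, but cannot establish that the mutant makes the protein.

Stain fresh gonads with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. Locate a strong drop in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei, then check for envelope phospho-SUN-1 beyond it, disregarding isolated stained cells. Count those gonads as having entered, regardless of HIM-3, and put that fraction and your markers in the legend.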